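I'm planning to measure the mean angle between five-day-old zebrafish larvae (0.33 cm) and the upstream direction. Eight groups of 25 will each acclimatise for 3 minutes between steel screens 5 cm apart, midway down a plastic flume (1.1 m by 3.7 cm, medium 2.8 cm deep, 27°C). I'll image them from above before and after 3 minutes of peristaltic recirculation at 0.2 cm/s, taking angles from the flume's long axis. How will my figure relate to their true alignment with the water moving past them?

Let's follow the direction of the water from pump to photograph. The pump delivers roughly 2 mL/s in pulses, and with no flow straighteners we might worry that larvae meet eddies. To spoil our angles, these would need sideways speeds that are a sizeable fraction of 0.2 cm/s.

In the channel, a hydraulic diameter of about 4.5 cm gives a Reynolds number of roughly 100, far too low to sustain turbulence. The inlet jet has over 50 cm in which to spread and fade, and pulsation mainly changes speed along the axis. At the screen, wires a few tenths of a millimetre thick have a Reynolds number around one, so they shed no vortices and help even out the flow.

Next we reach the larvae. Some water is held back near the floor and walls, so fish there feel a weaker current, but it still runs lengthwise. That may affect how well they align without changing our reference direction. Finally, the overhead image discards pitch and keeps the horizontal heading we want.

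So our figure should closely match their true mean horizontal alignment with the current. Taking the second image with the pump running and scoring from 0 to 180°, we expect about 90° for random headings and less for upstream orientation.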